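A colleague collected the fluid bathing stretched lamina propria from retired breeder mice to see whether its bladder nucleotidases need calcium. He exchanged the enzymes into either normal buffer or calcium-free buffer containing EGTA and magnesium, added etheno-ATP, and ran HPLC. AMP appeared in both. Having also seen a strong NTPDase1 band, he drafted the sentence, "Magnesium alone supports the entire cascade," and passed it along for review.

That sentence needs a reaction starting from ADP. In this mixture, EGTA with magnesium can speed ATP cleavage but shut down ADP cleavage, leaving ADP to accumulate despite NTPDase1's reputation for using either ion. AMP could still come directly from ATP through ENPP enzymes. Repeat both buffers with 2 µM etheno-ATP and, in separate tubes, 2 µM etheno-ADP, following substrate loss for an hour. If only ATP yields AMP, try an ENPP inhibitor. Not every laboratory sees the same calcium response, so verify each step before rewriting.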